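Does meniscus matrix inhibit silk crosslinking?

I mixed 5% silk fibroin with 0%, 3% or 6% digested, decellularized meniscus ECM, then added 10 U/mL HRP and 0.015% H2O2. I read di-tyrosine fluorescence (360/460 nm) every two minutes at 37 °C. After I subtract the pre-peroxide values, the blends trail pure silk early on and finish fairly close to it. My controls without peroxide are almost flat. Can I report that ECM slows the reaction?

You can't conclude that yet. ECM's own fluorescence can fall for about ten minutes once HRP and peroxide are both present, and more peroxide deepens the fall. Rising silk fluorescence could disguise that as a lag. Your baseline and flat controls never experienced the reaction, so they miss it.

Rerun the plate with 3% and 6% ECM alone, given both reagents at your usual doses. Include ECM without HRP to measure drift.

For each concentration, find when the average ECM trace is lowest and call that tmin. From there onward, use E(t) = F(t) − F(tmin). Record the drop, D = F(0) − F(tmin), too. You cannot resolve ECM crosslinking during the dip.

Keep F(t) − F(0) for silk and blends, and overlay each blend on silk plus E(t). They may not match, because silk could protect the background or crosslink with ECM. Simply subtracting ECM from a blend therefore won't reliably isolate silk.

If adding D to a blend's plateau changes your interpretation, call that difference unresolved. Evidence on the dip is thin, so rely on your own timing.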